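Under a super-resolution microscope, a scarce protein on an organelle's rim appears as a few dim specks. Chance detection probably drags down its correlation with a membrane marker, so a rise in the protein's amount can be misread as a change in its location.

A fluorescent probe in cell extract can deceive too. Slower tumbling is taken to mean that it has bound its target, but dissolved DNA and RNA also raise the signal, probably by making the liquid more viscous. Both readings mix the wanted property with a bystander.

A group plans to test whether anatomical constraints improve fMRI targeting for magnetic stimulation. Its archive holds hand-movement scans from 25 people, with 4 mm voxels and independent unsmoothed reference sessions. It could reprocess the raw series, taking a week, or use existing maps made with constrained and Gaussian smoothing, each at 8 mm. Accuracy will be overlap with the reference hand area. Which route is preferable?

The existing maps differ in two ways at once, and a score responsive to both cannot apportion the credit. The bystander, like protein amount or nucleic acid, is the extent of averaging. In an idealised single-voxel sheet, this kernel combines nine voxels, against 27 in a volume. Constrained targets could thus appear superior simply because they were blurred less.

Reprocessing is the better route, since equal widths conceal unequal smoothing. Nucleic acids can be digested away, whereas averaging is inherent in smoothing and has to be equalised. Put unit-variance white noise through each person's constrained filter, calculate the grey matter median of 1/output variance, and narrow the Gaussian until it agrees. Generate targets with both filters and with none. Credit the constraints only if they outperform the matched Gaussian, and adopt them for accuracy only if they also outperform no smoothing.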